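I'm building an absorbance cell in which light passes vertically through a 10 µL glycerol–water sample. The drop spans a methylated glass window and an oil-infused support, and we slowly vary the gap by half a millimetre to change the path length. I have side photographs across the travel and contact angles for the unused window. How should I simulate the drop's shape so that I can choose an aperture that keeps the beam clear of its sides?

Get the window's boundary condition right first, because it controls where the drop narrows. Oil from the support can spread over the sample and gather at the window in a pinning ridge. Using dry angles, or assuming an oiled window slides freely, can misplace the narrowest section.

Measure both footprints and both angles through opening and closing. Expect the window footprint to stay nearly fixed while its angle covers about twice the dry range, with no plateaus. The support footprint should take up almost all the movement, shrinking as the gap opens.

Simulate small ridges at both surfaces. At each gap, insert the measured apparent angle θ into γ cos θ = γog cos θog − γod cos θod and solve for θod. Here γ is the cloaked tension from a pendant drop, og means oil–gas and od means oil–drop. Estimate θog on your window, and take both oil angles through the oil.

Size the aperture below the smallest diameter on either stroke. This behavior is established for few materials, so check transfer with dyed oil in a spare cell.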